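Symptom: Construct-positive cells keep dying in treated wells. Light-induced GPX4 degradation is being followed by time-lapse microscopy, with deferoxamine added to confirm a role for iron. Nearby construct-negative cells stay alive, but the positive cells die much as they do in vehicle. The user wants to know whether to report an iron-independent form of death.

Likely cause: Deferoxamine penetrates cells slowly. It binds the external iron thought to support spread, but can miss the internal iron involved in rapid death. Extending preincubation by several hours is not a dependable repair.

Remedy: Switch to the membrane-permeable chelator 2,2′-bipyridyl at 100 µM, with 0.1% DMSO as the matched vehicle. Apply it before the light, initially by 30–60 minutes, and maintain it through the recording. Classify cells while their tag is still visible. Then draw separate percent-death curves for positive and negative cells and compare their areas across treatments. Protection of positive cells argues for iron dependence despite the deferoxamine result.

Controls: Bipyridyl captures other metals too, so look for rescue by 3–5 µM ferrostatin-1 given before light. Make sure chelation has not prevented GPX4 loss, and assess phototoxicity with a construct missing the degron. If bipyridyl harms unlit cells, use less or record for less time.

Caution: This pattern has limited support and is not seen consistently across labs. Confirm it by testing the chelators side by side.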